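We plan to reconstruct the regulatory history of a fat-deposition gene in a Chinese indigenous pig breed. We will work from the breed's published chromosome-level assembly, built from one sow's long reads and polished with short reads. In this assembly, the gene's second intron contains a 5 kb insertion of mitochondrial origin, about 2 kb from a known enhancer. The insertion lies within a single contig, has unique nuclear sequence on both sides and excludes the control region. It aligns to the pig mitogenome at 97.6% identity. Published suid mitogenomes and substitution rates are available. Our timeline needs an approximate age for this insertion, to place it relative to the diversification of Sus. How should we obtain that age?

The insertion differs from the pig mitogenome by 2.4%, or about 120 positions in 5 kb. Any sequence-based age rests on those positions, so I first need to consider whether they represent the sow's nuclear DNA.

A false join seems unlikely, given a single contig, unique flanks and a length that long reads easily span. The control region is absent, which removes the worst alignment and saturation problems. The enhancer is 2 kb away and gives little reason to expect strong selection across the insert.

Polishing is harder to dismiss. Mitochondrial reads usually far outnumber reads from a single nuclear locus, and a 150-base read would have only three or four mismatches here. If the mitogenome was missing from the polishing reference, or reads were misassigned, they could have outvoted the true nuclear bases. That would pull the insertion towards modern pig mitochondria and make it look too young. The surviving differences do not exclude this, because overwriting can be patchy. It is only a risk, but it affects exactly the information being dated, and the sow's long reads can resolve it.

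Dividing 2.4% by twice the mitochondrial rate would also mislead. After insertion, the copy evolves at the much slower nuclear rate, so most later change falls on the mitochondrial side. The donor lineage may also differ from that of the reference. A tree handles both problems better than a pairwise distance. Presence or absence in other species could be blurred by introgression within Sus and would give only a coarse bracket.

I would rebuild the insertion's consensus using only raw long reads anchored in unique nuclear flanking sequence, without short-read polishing. I would then place that consensus on a dated tree of the homologous suid mitochondrial segments, giving its branch a separate nuclear rate, and report the interval for its attachment point. That dates the split from sampled mitochondrial lineages and is an approximate upper bound on insertion age. My one check would be agreement among the anchored reads at the informative sites. I am fairly confident this will give a useful broad placement, though closely spaced Sus splits may remain unresolved.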